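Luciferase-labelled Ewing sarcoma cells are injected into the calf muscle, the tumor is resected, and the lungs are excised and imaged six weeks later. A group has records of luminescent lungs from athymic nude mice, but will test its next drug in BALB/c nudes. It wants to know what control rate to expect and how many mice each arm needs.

A lung glows only if it contains tumor and that tumor emits enough light. With incidence p and detection sensitivity s, the luminescent fraction is L = p × s.

Light output rises with cell number, so s depends on lesion size. A host that keeps deposits small can push s toward zero while p stays similar. The difference between arms, s(a−b) for incidences a and b, then vanishes, and extra mice cannot recover it.

In BALB/c nudes, therefore, expect almost no luminescent lungs, although roughly 50–60% of controls may carry metastases. Fix every lung and make evenly spaced hematoxylin and eosin sections the primary endpoint.

Using histological incidences, with m = (a+b)/2, 80% power at two-sided 5% significance requires:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

For 60% against 20%, that is 23 evaluable mice per arm.

The evidence is thin and laboratories differ, so first estimate both factors in about ten untreated mice. The histology-positive fraction gives p, and the share of those lungs that glow gives s.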